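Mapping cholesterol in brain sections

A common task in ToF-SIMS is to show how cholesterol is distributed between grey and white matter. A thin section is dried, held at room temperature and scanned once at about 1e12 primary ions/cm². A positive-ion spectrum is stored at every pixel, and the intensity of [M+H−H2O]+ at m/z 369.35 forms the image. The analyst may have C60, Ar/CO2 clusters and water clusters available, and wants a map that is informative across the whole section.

The important detail is that the section is scanned only once, at low dose. Damage has little opportunity to accumulate, while the number of impacts is strictly limited. Image quality therefore depends heavily on the useful ions produced by each impact, and low fragmentation is only one contribution to that number.

A 70 keV Ar/CO2 cluster of 6,000 constituents carries about 0.3 eV/u, close to the level at which yields fall away. C60 at 40 keV carries about 56 eV/u. Although C60 fragments cholesterol more, it gives more m/z 369 in both grey and white matter. Greater sputtering is a plausible but unproven explanation.

Selection proceeds in four stages.

First, match the beam to the ion and the region. For m/z 369.35 in grey matter, begin with water clusters, which enhance ionisation. Ar/CO2 can leave this tissue almost empty. So can C60, whose performance varies between laboratories. Water is also the choice for [M−H]− at m/z 385.35 and for accompanying intact lipids.

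Second, set the cluster size:

n = beam energy / (target energy per mass × mean constituent mass).

For water, use 0.20 eV/u in positive mode and 0.35 eV/u in negative mode. At 70 keV, these correspond to about 19,400 and 11,100 molecules.

Third, compare beams on spare tissue at equal dose. Calculate yield = counts / (dose × area), averaging about five areas each in cortex and corpus callosum. A pure film is no substitute, because water's superiority over C60 on films does not guarantee the same order in tissue.

Fourth, validate the image. Cholesterol should be present everywhere, and nearly empty grey matter calls for a repeat with water. Test regional contrast against independently measured concentrations. Water appears to distort relative abundance least.

These rankings have limited replication on one instrument model. The advantage of C60 over Ar/CO2 should not be presumed for high doses, depth profiles or frozen-hydrated specimens.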